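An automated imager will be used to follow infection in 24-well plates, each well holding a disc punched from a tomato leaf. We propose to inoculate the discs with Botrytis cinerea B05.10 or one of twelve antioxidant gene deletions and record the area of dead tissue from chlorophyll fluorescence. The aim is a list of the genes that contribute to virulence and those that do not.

A list drawn from discs alone could wrongly dismiss important genes. Detached tomato leaves largely mask defects that B05.10 detoxification mutants, particularly those lacking SOD1, show on attached bean, Nicotiana benthamiana and Arabidopsis. Discs may do likewise, however precise the imaging.

We will therefore test the mutants, the parent and a sod1 control on those four hosts simultaneously, running discs alongside as a check. We will score lesions at 60 hours and fit a strain × host interaction, treating discs as a separate host. Genes will be listed as dispensable only when attached leaves agree.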